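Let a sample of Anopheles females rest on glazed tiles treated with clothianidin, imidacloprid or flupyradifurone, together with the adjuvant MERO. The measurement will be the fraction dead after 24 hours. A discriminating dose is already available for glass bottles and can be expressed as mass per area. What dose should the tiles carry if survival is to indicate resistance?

Each mosquito dies when the dose exceeds its tolerance under the test conditions. Write susceptible mortality in bottles as F(d), and choose the bottle dose D so that F(D) is nearly 1.

On tiles these mixtures are less potent by a factor k, which reaches about 200 in Anopheles stephensi. Treating that loss as a simple shift, tile mortality is F(d/k). Matching by area gives F(D/k), which can be far below 1 with no resistance present.

Since k depends on the compound and, strongly for clothianidin, on MERO concentration, no single multiplier repairs D. We must fix MERO and measure the tile curve directly, assuming that each species needs its own.

Hold MERO at 2000 ppm. For each compound, expose triplicate groups of 10 susceptible females for 30 minutes across several orders of magnitude up to 500 mg/m², probably higher for flupyradifurone. Include uncoated, acetone-only and MERO-only controls.

With background mortality c, observed mortality is m = c + (1 − c)p, so insecticide mortality is p = (m − c)/(1 − c). Use this for c of 0.05–0.20, and discard runs above that. Fit p against log dose, solve for p = 0.999, and try twice that dose as the provisional tile dose.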